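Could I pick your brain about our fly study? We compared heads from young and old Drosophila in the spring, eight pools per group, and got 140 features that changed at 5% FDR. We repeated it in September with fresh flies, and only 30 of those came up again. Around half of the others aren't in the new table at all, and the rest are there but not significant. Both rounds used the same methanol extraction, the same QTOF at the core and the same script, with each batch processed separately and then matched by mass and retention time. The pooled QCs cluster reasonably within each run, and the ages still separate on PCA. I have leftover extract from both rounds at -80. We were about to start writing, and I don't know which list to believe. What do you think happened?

Most likely, separate processing and the significance cutoff are exaggerating the disagreement. Trust the 30 provisionally, and check these in order:

1. Peak picking or matching probably lost the missing half. Look for ten of them in September's raw chromatograms. If they're there, reprocess both rounds together with retention alignment and gap filling.
2. With eight pools, real changes often miss significance twice running, and first estimates are inflated. Plot spring against September fold changes. If directions mostly agree, fit age, batch and their interaction, and report the consistent effects.
3. Instrument sensitivity or the flies differed. If peaks are truly absent or effects disagree, run both rounds' leftovers in one randomized sequence with shared QCs. Restored agreement implicates the instrument, while persistent disagreement points to flies, preparation or storage, and calls for a third cohort.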